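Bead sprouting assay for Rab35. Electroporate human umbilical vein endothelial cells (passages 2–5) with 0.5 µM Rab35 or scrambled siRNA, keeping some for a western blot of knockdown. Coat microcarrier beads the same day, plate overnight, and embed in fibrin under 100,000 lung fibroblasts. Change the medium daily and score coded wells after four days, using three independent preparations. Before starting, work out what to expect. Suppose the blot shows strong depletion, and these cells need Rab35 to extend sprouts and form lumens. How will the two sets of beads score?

Scoring falls about five days after electroporation, so consider whether Rab35 could return soon enough to hide the phenotype. Silencing typically lasts roughly five to seven days and fades mainly as division dilutes the siRNA. Endothelial cells crowded on beads and embedded in fibrin divide fairly slowly, and the starting depletion is strong. Sprouts also begin in the first day or two, with lumens following, so most of the growth being scored takes place while Rab35 is low. Some recovery near the end would leave too little time to catch up with controls that have been growing for four days.

Both sets receive the same electroporation, fibroblasts and feeding, and the wells are coded, so the difference should reflect the knockdown. Scrambled beads will carry several long, multicellular sprouts, many with open lumens. Across the three preparations, Rab35 siRNA beads will score clearly lower, with fewer and shorter sprouts and a smaller proportion containing a continuous lumen.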